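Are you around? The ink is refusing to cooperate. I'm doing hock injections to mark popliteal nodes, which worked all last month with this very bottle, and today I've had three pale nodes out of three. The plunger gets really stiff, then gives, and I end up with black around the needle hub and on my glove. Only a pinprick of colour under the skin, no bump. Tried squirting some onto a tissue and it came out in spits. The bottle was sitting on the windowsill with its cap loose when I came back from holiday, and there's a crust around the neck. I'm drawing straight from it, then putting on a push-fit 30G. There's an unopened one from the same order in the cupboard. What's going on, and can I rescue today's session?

Your ink has almost certainly dried into clumps while the cap was loose. They block the 30G, then pressure forces ink out around the push-fit hub, so hardly any reaches the mouse. Today is rescuable.

1. Open the new bottle, mix it and make your usual dilution in sterile saline or PBS, if you dilute it.
2. Use a fresh syringe and needle, ideally Luer-lock or a fixed-needle insulin syringe. Wear eye protection, since blocked needles can pop off.
3. Test on a tissue. You want smooth flow with light pressure.
4. Inject one mouse with your usual volume and look for a black bleb. If the plunger stiffens, stop and change the needle.
5. Check that node at your normal interval before doing the rest.

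If the new ink also spits, pass it through a 5 µm filter or spin it briefly and use the top portion, and try a 27G. Avoid 0.22 µm filters, which clog and remove much of the pigment. If you get a good bleb but a pale node, gently massage the site, flex the ankle and allow another ten minutes.

Record the first three as failed injections. If they're still alive, you could use the other hock if your protocol allows. Bin the old bottle, and split the new one into tightly capped sterile aliquots.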